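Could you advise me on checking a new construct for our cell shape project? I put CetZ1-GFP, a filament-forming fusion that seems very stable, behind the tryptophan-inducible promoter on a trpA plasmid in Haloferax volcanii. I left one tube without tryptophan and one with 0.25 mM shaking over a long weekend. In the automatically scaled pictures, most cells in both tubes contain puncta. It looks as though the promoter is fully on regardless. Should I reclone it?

Measure the brightness of those puncta before you reclone. This promoter leaks in stationary phase, and a little self-assembling protein is probably enough to make a visible spot. Puncta can therefore be equally common in two cultures while differing about tenfold in intensity, which automatic scaling conceals.

Photograph both samples and a plasmid-free control at identical, nonsaturating settings. Record the number, size and intensity of puncta, and plot each cell's mean pixel value minus background on a logarithmic axis. Leakage should give several small, faint spots, whereas continuous induction tends to give one large, bright body.

Next, dilute each culture into fresh medium of the same composition and look at 0, 6, 12 and 18 hours. If the uninduced spots disappear by about 12 hours, the construct is behaving normally. Bright bodies that remain in the induced cells are probably aggregates, and call for less tryptophan or a shorter induction.

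These expectations rest on limited experience with tagged FtsZ1, so let your own time course establish the ratio and timing for CetZ1.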